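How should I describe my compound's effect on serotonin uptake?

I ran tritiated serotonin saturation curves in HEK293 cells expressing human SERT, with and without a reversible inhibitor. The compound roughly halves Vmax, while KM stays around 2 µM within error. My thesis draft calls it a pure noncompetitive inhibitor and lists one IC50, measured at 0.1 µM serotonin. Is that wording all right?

Best answer: Write "apparently noncompetitive" for now. Inhibited uptake gives noisy KM estimates, which can conceal a real decrease. Serotonin drives SERT into its inward-facing state, so a compound favoring that state could be about three times more potent at high substrate.

Run full inhibition curves side by side at 0.1, 2 and 10 µM serotonin, with linear uptake and matched preincubation. Divide the IC50 at 0.1 µM by that at 10 µM and calculate a confidence interval. A ratio tightly around 1 supports your wording. One clearly above 1 indicates an uncompetitive component.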